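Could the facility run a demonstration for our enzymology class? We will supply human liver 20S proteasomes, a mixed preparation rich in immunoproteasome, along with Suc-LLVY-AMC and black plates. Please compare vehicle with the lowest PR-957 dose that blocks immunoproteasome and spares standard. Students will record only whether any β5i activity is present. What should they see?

A dose fitted to a sensitive target can miss part of a mixture, because components with higher thresholds keep working. That may well happen here. Liver contains β1–β2–β5i intermediates, which appear to need more PR-957, and their surviving activity would make a calculated β5i share too low.

Your students, though, are answering yes or no. The plentiful immunoproteasome will be blocked, and incomplete inhibition of another subtype cannot cancel that drop.

We will therefore use the dose you specify, with matched vehicle wells. Expect fluorescence to climb more slowly in the treated wells. Have the class compare the two slopes and conclude from the decrease that active β5i is present.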